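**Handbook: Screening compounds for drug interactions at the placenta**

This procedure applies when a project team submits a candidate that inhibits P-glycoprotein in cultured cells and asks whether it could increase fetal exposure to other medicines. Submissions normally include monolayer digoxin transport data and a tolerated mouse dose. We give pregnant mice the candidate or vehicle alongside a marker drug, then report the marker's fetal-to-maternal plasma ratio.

The ratio arises as drug crosses two syncytial layers, with P-gp at their interface. Gap junctions link these layers and apparently let narrow, poorly permeable molecules avoid the transporter.

1. Use paclitaxel as the marker, whatever was used in cells. It is lipophilic and wider than the junctional pore. Late in gestation, complete inhibition should raise its ratio severalfold, whereas digoxin's barely moves and could falsely clear the candidate.
2. Infuse about 3 µg/h subcutaneously for 48 hours and confirm steady concentrations, because bolus ratios reflect transfer speed.
3. Collect all groups on day 17.5, because fetal albumin rises steeply with age. Aim to quantify 0.2 ng/mL, since little marker reaches the fetus.
4. Determine unbound fractions (fu) by equilibrium dialysis in every arm, because the candidate might change binding. Report total ratio × fetal fu/maternal fu.
5. Run a knockout or established inhibitor as a positive control. The junctional explanation is provisional, so marker sensitivity needs checking.
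6. Restrict conclusions to mice, because the human placenta has a single syncytial layer.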